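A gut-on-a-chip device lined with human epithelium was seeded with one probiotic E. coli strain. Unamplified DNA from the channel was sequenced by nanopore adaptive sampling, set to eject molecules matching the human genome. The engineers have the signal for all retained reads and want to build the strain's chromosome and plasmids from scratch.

These reads were retained merely for not matching a reference. They therefore comprise bacterial DNA plus unrecognized human DNA, whose repeats can assemble into tangles and phantom plasmids. Separating them requires a mark only the bacterium makes, readable without its genome. Dam 6-methyladenine qualifies.

Basecall for 6mA, then count each read's Dam sites with probability above 0.8 (m) and below 0.2 (u). The ratio m/(m + u) approaches one for E. coli and zero for human DNA. Assemble non-host reads reaching 0.5 with m + u ≥ 3, checking these tentative limits against known human reads.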